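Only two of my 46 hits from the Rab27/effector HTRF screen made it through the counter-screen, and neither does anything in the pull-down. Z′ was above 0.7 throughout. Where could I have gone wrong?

You may have done nothing wrong. Z′ measures how well your controls separate, and says nothing about whether hits are real. Rab/effector interfaces are difficult targets, so the likeliest explanation is that the library held few or no inhibitors and your 46 were mostly the usual assay interference. I'd make three checks before accepting that.

First, make sure the counter-screen isn't rejecting real inhibitors. A related Rab/effector pair could share real hits, and dual-tagged Rab27 or effector might respond to real binders too, possibly through changes in how the molecules associate. If you used any of these, retest the 44 rejects against the tags alone, such as His-GST, at the same concentration as any dual-tagged control and with a signal near the primary's. Keep those that spare it and test their binding to GST-free protein by SPR or MST, since aggregation or unfolding could give the same pattern. Titrate untagged effector through both assays, where it should abolish the primary signal and spare the tag-only control. Revisit the raw 620 and 665 nm readings too, since a falling donor signal suggests quenching. Run curves on any rejects that were clearly stronger in the primary.

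Second, the pull-down may miss weak compounds, because micromolar protein concentrated on beads is much harder to compete with than nanomolar protein in HTRF. Use the least protein you can detect, preincubate with compound at ten times its IC50 if solubility allows, and keep it in the washes. If untagged effector barely competes, the negative result means little. Test fresh powder of both survivors in HTRF and then by SPR or MST, and drop them if neither binds.

Third, the primary may be precise but insensitive, since generous protein concentrations improve Z′ while hiding weak inhibition. Keep both partners at or below the Kd where signal allows, and give compounds 30 minutes with Rab27 before adding effector, as a preformed complex may dissociate slowly. Keep magnesium present and check that GDP-loaded Rab27 gives much less signal than the active form.

Start with the competitor titration, which tests all three assays in a day or two, and the tag-only retest if you need it. If either exposes a problem, fix that and retest the 46, or rescreen if the primary was at fault. If everything behaves, put your effort into different chemistry, such as fragments, covalent libraries or cyclic peptides.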